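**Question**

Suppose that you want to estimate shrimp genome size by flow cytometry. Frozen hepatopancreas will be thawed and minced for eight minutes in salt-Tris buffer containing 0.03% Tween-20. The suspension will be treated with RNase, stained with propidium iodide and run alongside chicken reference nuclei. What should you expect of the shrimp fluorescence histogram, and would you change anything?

**Model answer**

Dye binding to RNA is the obvious concern, but the RNase deals with that. More important is that a forceful step has been adopted without asking whether a gentler one suffices. Useful output often peaks at moderate treatment, after which disruption outweighs any gain. For example, acidifying certain peptides to force their assembly makes them polymerise less well under light, probably because they pack wrongly.

Here the force is detergent, and the output is whole nuclei. Frozen shrimp hepatopancreas happens to release these simply by thawing in buffer, and Tween can badly degrade them, probably because they are already unprotected. Expect fewer intact nuclei than planned, and possibly a broad peak buried in debris. Fragments carrying only part of the DNA could pull the estimate downward.

I would omit Tween, thaw directly in cold salt-Tris buffer, and limit disruption to one minute of mincing and one of pipetting. I would remove debris with a 40 µm strainer followed by a 20 µm one. Support for this method is qualitative and comes from sequencing preparations, so I would confirm smooth nuclei by microscopy and look for a narrow peak before calculating a size.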